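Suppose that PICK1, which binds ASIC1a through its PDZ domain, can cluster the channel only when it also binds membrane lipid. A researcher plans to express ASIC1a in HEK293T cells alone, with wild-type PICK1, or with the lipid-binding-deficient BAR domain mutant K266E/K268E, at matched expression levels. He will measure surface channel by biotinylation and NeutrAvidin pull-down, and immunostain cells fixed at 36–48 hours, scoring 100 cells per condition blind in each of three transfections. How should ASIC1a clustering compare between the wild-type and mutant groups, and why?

If this experiment gave a misleading answer, the likeliest hidden step would be the mutant's binding to ASIC1a. Matched expression, biotinylation and blind scoring would all look fine if K266E/K268E had simply let go of the channel, and the lost clusters would be wrongly blamed on lipid binding.

For that to happen, though, the substitutions would have to largely disable a separate domain. ASIC1a's C-terminus binds the N-terminal PDZ domain, whereas these lysines belong to the BAR domain's positively charged membrane-binding surface. Reversing their charge should weaken attraction to acidic lipids while leaving the PDZ pocket intact. The domains can influence each other, and losing membrane attachment may reduce avidity, but the latter is part of the lipid dependence being tested. Outright loss of binding is unlikely, and co-immunoprecipitation would confirm this easily.

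You should therefore expect clearly more cells with ASIC1a clusters in the wild-type group, with the channel and PICK1 together in puncta, often near the nucleus. With the mutant, PICK1 should be diffuse and ASIC1a should look much as it does alone. The mutant can still hold the channel but cannot assemble on membranes to gather it. Biotinylation will report surface abundance separately, since clusters can be intracellular.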